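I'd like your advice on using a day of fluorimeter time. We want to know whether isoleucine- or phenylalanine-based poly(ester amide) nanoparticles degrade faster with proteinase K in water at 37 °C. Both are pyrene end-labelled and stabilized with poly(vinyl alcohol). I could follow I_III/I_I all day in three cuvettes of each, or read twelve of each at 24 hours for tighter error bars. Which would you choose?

Your choice turns on whether a late value preserves any record of speed. With a signal that crests and then settles, fast and slow reactions can end in the same place. Replication sharpens the estimate of that place, but can't recover when either reaction got there.

Both of your polymers should have crested well before 24 hours, and both may have drifted down to about 0.65, possibly as their fragments aggregate. Twelve cuvettes each could give you a very precise tie between materials that really differ.

Take the time course. The ratio begins near 0.61, a water-like value despite the intact particles, and degradation pushes it up to 0.67–0.69. Measure that baseline first, then follow I(387)/I(376) every few minutes initially and about half-hourly afterwards, keeping the cuvettes and enzyme-free controls at 37 °C. Plot the increase and compare times to the maximum. With 6.5 µg/mL particles and 167 µg/mL enzyme, expect roughly 6 hours for isoleucine and 9.5 for phenylalanine. Keep reading until the curves flatten, and report those times as a ranking of rates, since degradation is still under way at the peak.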